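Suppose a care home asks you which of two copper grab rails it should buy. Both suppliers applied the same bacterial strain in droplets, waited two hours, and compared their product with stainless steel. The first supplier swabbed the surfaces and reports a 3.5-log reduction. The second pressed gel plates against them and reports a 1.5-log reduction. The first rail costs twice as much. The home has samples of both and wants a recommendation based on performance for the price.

You cannot rank these rails yet, because identical products could produce those two figures. Pressing gel onto copper can recover a hundred to a thousand times as many colonies as swabbing, while on steel the methods come out close. So the steel control does not cancel the difference, and two or three logs go straight into the claimed reduction. We think copper-damaged cells revive on gel but perish during swabbing and elution, though that remains an inference.

Put both products and matched steel through both methods, on separate, equal areas, with identical timing, medium and incubation. Plate the whole swab eluate. Within each method, calculate efficacy as mean log10 steel count minus mean log10 copper count. Blank copper plates give you only a minimum efficacy, and two minimums cannot be ranked.

Now compare swab with swab and contact with contact. Don't just subtract two logs, since each product has its own gap. Pay extra only for an advantage that survives this comparison, and tell the home that nobody knows which method better predicts transfer to hands.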